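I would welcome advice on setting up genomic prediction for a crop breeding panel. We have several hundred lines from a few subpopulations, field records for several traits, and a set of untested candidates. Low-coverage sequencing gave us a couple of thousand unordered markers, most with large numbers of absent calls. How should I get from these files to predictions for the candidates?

The key is to choose your imputer by how well it lets you predict traits. Below about 20% missing per marker, means usually suffice. Toward 70%, multivariate methods tend to gain most over means, even though they recover individual calls worst there.

1. Retain markers missing up to roughly 70%. Discarding them usually costs accuracy unless the rest already saturate the genome.

2. Combine training lines, candidates and any genotyped relatives in one matrix, leaving out phenotypes.

3. Insert marker means and save a copy as your baseline.

4. Visit markers in order of increasing missingness. For each, train a 100-tree random forest regression on its observed calls, with the other markers as predictors, and update its gaps. Leave values continuous.

5. Following each sweep, compute sum((new − old)²)/sum(new²). When this first increases, take the preceding matrix. Allow ten sweeps at most.

6. If that is too slow, try expectation maximization or nearest neighbors across markers, often tens to hundreds of times faster. Neighbors recover calls poorly for markers lacking a partner with r² of at least 0.5.

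7. If you mask calls, read R² = 1 − sum((true − imputed)²)/sum((true − mean)²) purely as genotype recovery. Rare alleles, weak linkage disequilibrium and distant relatives all depress it. Even a median near zero is no reason to reject an imputer, since traces of relationship information may build up across markers.

8. Fit GBLUP to each matrix, baseline included, on identical, repeated folds. Choose by the correlation between predictions and withheld phenotypes, and compare marker filters likewise. Examine every trait, since rankings vary, and each subpopulation, since structure can inflate pooled accuracy. Then refit on all training lines and predict your candidates.

Your gain may be small or absent. Support comes mainly from cereals with random gaps, and much denser markers or nonrandom gaps could behave differently. Good predictions won't validate individual calls, and if you obtain a reliable map, haplotype-based imputation is probably better.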